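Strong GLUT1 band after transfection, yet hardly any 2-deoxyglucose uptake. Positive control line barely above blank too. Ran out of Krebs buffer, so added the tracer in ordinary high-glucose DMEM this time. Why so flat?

The DMEM is almost certainly the cause. High-glucose DMEM contains 25 mM glucose, which competes with 2-deoxyglucose for both GLUT1 and hexokinase and is typically in several hundredfold excess or more. Your positive control failing too points to the assay, so this run says nothing about whether the transfected GLUT1 works.

Repeat it without glucose:

1. Make HEPES-buffered saline with 140 mM NaCl, 5 mM KCl, 1 mM calcium chloride, 1 mM magnesium sulphate and 20 mM HEPES at pH 7.4. Glucose-free DMEM or PBS with calcium and magnesium also works. Leave out serum, which contains glucose.
2. Rinse the cells twice in warm buffer and leave them in it for 15 to 30 minutes at 37°C.
3. Add tracer for 5 to 10 minutes. For radiolabel, 0.5 to 1 µCi/mL in 100 µM 2-deoxyglucose is typical, while kits usually use 1 mM. Keep it short, since overexpressors leave the linear range sooner.
4. Stop with three quick ice-cold PBS washes, or as your kit directs, then lyse and normalise to protein.
5. Include empty vector, the positive line, and wells with 10 to 20 µM cytochalasin B to define the background you subtract.

To confirm the explanation on the same plate, add 25 mM glucose to a few positive control wells. They should go flat while the glucose-free wells recover.

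If the positive control stays low without glucose, check the tracer dilution and detection by counting an aliquot of the mix or running the kit standard. If it recovers but your transfectants are no higher than empty vector, check transfection efficiency and surface localisation by immunostaining, since a strong band can come from a few cells or from protein stuck inside them. If both look good, try a one to two minute uptake, as hexokinase may be limiting.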